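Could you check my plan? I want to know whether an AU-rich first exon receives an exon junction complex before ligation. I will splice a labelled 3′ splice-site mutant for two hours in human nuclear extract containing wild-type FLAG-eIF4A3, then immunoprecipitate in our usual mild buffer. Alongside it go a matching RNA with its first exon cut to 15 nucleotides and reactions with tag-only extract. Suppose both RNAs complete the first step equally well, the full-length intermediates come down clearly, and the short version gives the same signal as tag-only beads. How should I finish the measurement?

Your usual buffer will do the job. The concern with stalled RNA is that eIF4A3 can recover it under mild conditions even when it has no room for an exon junction complex (EJC), which sits 20–24 nucleotides upstream of the junction. When that happens, the pulldown overstates deposition, and you need 1% Empigen BB during binding and washing to remove the extra signal.

Your short RNA tests for exactly this. It lacks the site, reaches the same stage of splicing and, on your supposition, gives only background. There is no site-independent signal to remove, so proceed as follows.

1. Set up both RNAs with FLAG-eIF4A3 extract and with tag-only extract. Have the bait present from the start, since adding it afterwards on ice will not report deposition.

2. Splice for the planned two hours. From each reaction, set aside an input sample equal to 12% of the amount going onto the beads.

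3. Bind to anti-FLAG beads and wash in mild buffer, without UV crosslinking. A suitable recipe is 20 mM HEPES-KOH pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% sodium deoxycholate.

4. Extract the RNA and run each whole pulldown beside its own input on a denaturing gel. Measure the same stalled intermediate in both lanes.

5. Calculate recovery as (pulldown − tag-only background) ÷ input signal × 0.12. This allows for differences in how much intermediate each reaction makes.

6. Keep the short RNA in every repeat, so that each experiment carries its own evidence that recovery depends on the site.

With the full-length intermediates clearly recovered and the short version at background, stay with mild buffer and conclude that your AU-rich exon receives an EJC before ligation.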